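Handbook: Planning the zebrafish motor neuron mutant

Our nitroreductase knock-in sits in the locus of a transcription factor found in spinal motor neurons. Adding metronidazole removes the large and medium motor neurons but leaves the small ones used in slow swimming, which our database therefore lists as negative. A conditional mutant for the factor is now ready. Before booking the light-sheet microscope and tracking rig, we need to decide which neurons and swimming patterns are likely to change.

A quick plan would omit the small neurons and could miss a real defect. Weak expression may supply too little nitroreductase to kill a cell while supplying enough factor to shape it.

1. Measure the transcript in identified small neurons of untreated controls by fluorescent in situ hybridization. Subtract background from each cell's mean intensity and check specificity in mutants. This matters most, because survival cannot distinguish little expression from none.
2. Rank the classes by signal to establish a direction. If size rises with expression and small neurons carry transcript, predict that deletion makes them smaller still. Their normal size is no lower limit.
3. Compare matched segments, since expression can vary with position.
4. Confirm identity with independent markers and count cells, so that mislabeling or loss cannot pass for shrinkage.
5. Measure the speed and regularity of slow swimming, since impaired fish may still swim.

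Drop the prediction if sensitive assays find no transcript. The reasoning comes from one factor in mouse retina, so estimate magnitude from a pilot clutch.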